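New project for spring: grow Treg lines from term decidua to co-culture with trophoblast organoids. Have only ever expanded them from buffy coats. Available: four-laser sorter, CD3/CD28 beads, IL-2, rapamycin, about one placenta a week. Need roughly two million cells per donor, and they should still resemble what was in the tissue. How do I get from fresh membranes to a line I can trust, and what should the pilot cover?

I'd sort stringently and expand for two to three weeks. Two million from 10,000 cells is 200-fold, which is plausible, though decidual Tregs may grow less readily than blood Tregs.

- Use planned caesareans. Scrape off the decidua parietalis, digest for 30 to 45 minutes at 37°C in about 1 mg/ml collagenase IV with DNase, and run a density gradient.
- Sort live CD45+ CD3+ CD4+ CD25hi CD26lo cells, excluding CD14. Some decidual Tregs express CD127, so keep your CD25hi CD127lo gate for blood.
- Seed 5,000 to 10,000 per round-bottom well with one bead per cell and 500 to 1,000 IU/ml IL-2. Feed every two to three days and restimulate around day 9.
- Before co-culture, remove beads and rapamycin and rest for 48 hours in low IL-2.

Pilot four donors with and without 100 nM rapamycin, which protects purity but slows growth. The CD26 gate may not be better in every lab, and contaminating conventional cells can overgrow a line, so compare it with CD127 gating for purity and recovery of FOXP3+ Helios+ cells in a fixed aliquot of each digest. Grow paired blood Tregs alongside to reveal what culture itself changes. Measure yield, suppression, FOXP3 and Helios, aiming for over 80% FOXP3+. Check TSDR demethylation, remembering that female Tregs reach only about 50%.

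Expansion will alter the tissue phenotype, so compare CCR8, ICOS, PD-1 and TIGIT with day zero. If growth is poor, add irradiated feeders. If the phenotype fades, shorten the culture and confirm key findings with fresh cells.

Test survival in organoid medium early, since its TGF-beta inhibitor and other additives may affect Tregs.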